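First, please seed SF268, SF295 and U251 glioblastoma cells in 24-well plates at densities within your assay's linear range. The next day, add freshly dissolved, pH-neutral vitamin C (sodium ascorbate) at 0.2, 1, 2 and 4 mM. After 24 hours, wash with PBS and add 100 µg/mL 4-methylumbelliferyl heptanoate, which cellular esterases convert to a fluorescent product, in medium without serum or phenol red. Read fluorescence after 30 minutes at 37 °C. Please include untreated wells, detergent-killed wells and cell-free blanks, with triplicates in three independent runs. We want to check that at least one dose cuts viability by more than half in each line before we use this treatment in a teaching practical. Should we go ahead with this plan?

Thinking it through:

Millimolar ascorbate kills cultured cells largely by generating hydrogen peroxide in the medium, but it is also a reducing agent that can directly convert tetrazolium or resazurin dyes and make dead wells look alive. Here the signal comes from ester hydrolysis, which reduction does not mimic, and the PBS wash removes nearly all the ascorbate beforehand. The salt also adds sodium, but 4 mM contributes only about 8 milliosmoles per litre to roughly 300, and the solution is neutral, so neither osmotic stress nor acidity should confuse the result.

The cells and their medium also remove peroxide, so crowding, serum or any pyruvate present could raise the dose needed. Against that, we are treating only a day after seeding, with fresh solution, over a twentyfold range reaching concentrations that commonly kill glioblastoma cells. We need just one dose to halve viability in each line. If a line falls short under these conditions, that is a valid answer about its suitability for the practical.

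The substrate can hydrolyse spontaneously or be cleaved by esterases outside living cells. Leaving out serum removes the main outside source, the blanks measure spontaneous breakdown, and the detergent wells show the signal left after killing. Seeding within the linear range guards against a saturated signal hiding cell loss.

The wash will also remove loosely attached cells. These lines are adherent, however, and untreated wells receive the same handling, so extra loss after ascorbate should mostly reflect damage. A lower signal could combine death with slowed growth, but either means fewer viable cells than in the control, which is what the class will measure. Triplicates in three independent runs should readily resolve an effect of that size.

None of these risks is likely to mislead us, and we can be reasonably confident that the experiment will show whether the treatment is suitable for teaching. Yes, we should go ahead as planned.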